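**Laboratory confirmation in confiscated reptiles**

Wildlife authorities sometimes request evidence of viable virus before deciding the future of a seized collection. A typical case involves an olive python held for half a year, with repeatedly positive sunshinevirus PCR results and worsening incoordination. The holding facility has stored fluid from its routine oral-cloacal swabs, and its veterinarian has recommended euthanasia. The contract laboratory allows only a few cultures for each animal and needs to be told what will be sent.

Give priority to a carefully chosen swab from the living snake, followed by liver and kidney. The clinical signs make brain tempting, and its cleanliness adds to the appeal, but in pythons infected for months it is unlikely to yield virus. Lung is similarly disappointing, even when it contains inclusions. The reason is unknown, although some brain injury may be immune-mediated. Shedding, by contrast, lasts for months and offers many chances to obtain a good specimen.

1. Continue taking combined oral-cloacal swabs into buffered saline each week, and freeze a portion. When little time remains, swab several times and gather all stored samples.
2. Compare the samples by qPCR and assign the first culture to the highest load. Older samples deserve a place in the comparison, since shedding varies and often weakens with time. There is no established minimum load.
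3. Vortex that sample, clarify it and pass it through a 0.45 µm filter. Antibacterial and antifungal agents in the medium will suppress remaining contaminants.
4. At necropsy, pool liver with kidney, then homogenise and clarify them for the second culture. Fix brain and lung for histology, and freeze spare tissue and swab fluid.
5. Inoculate viper heart cells, including control cultures of material from uninfected animals. Passage about once a week, examine for syncytia and verify by testing the supernatant with qPCR.
6. Should both attempts fail, return to the archive for another strongly positive swab.

The report should state that a swab isolate proves infectious shedding at the time of collection, without showing that virus lies within the lesions. It should also explain that organs can be culture-negative in an infected snake.

These priorities derive from sparse evidence in carpet pythons and may differ with host, cell line or acute disease. For an olive python, treat them as a starting point, and check them by culturing spare frozen organs alongside swabs when resources permit.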